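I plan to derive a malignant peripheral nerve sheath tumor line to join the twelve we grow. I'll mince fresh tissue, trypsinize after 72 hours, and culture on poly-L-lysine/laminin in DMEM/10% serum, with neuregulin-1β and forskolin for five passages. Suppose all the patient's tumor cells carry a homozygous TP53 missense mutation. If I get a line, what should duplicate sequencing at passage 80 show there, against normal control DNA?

A tumor cell in this culture spends three days in minced tissue, is released by trypsin, and attaches to laminin beside normal Schwann cells and fibroblasts. Those neighbors carry wild-type TP53 and could dilute the mutant signal early on. However, normal Schwann cells largely stop dividing once neuregulin and forskolin are withdrawn, and fibroblasts should senesce before passage 80. The tumor cell, lacking normal p53 restraint, gains nothing by reverting and has no wild-type allele to recover by recombination.

At each feeding and transfer, it could also be joined by a cell from one of the twelve other lines. To change the sequence, that intruder would have to enter through a handling error and grow to a substantial share of the culture. Eighty passages would allow this, and duplicate sequencing would merely repeat the result, but nothing described points to such an error. With separate handling it remains the less likely outcome, and routine STR matching to the patient would expose it.

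Both reactions should therefore show the patient's missense mutation in homozygous form: a single mutant peak with no appreciable wild-type base, against only the wild-type base in the normal control.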